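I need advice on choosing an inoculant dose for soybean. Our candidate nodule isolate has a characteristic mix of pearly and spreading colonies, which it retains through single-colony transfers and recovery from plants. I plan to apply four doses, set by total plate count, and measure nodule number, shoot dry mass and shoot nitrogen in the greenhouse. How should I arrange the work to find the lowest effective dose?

First establish what your plate count is counting. A soybean isolate with two persistent colony types can be two distinct bacteria. Both can come back from nodules even when one cannot nodulate by itself. A total count could therefore overstate the dose of the nodulating organism, and more streaking would not settle the matter.

1. Screen several dilute solutions of sodium deoxycholate in buffer, and keep one in which both types survive. Otherwise you could mistake the death of a partner for purification.
2. Take one colony and restreak a portion for reference.
3. Put half of what remains in the chosen solution and half in buffer alone. Vortex each for a full five minutes at maximum speed. Support for the detergent comes from practical success without a controlled comparison, so drop it if buffer works too.
4. Spread dilutions and incubate for a week or longer. If only the detergent plates lack a type, reduce the concentration and try again.
5. Replate several pearly and several spreading colonies, and compare their BOX-PCR fingerprints.
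6. Read the two tests together. True-breeding lines with clear, repeatable fingerprint differences indicate a mixture. True-breeding lines that match suggest variants of one strain. If colonies still give both types, report purity as unresolved and postpone assigning a dose to a named strain.
7. If you have two organisms, identify each, repeat earlier measurements on the separate lines, and test each alone for nodulation.
8. Run your four doses with each nodulating line, using that line's own viable count. Arrange replicate pots in randomized blocks, with uninoculated and nitrogen-fed controls.

Set your targets for nodulation, shoot mass and nitrogen before harvest, and choose the lowest dose of a purified line that meets them.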